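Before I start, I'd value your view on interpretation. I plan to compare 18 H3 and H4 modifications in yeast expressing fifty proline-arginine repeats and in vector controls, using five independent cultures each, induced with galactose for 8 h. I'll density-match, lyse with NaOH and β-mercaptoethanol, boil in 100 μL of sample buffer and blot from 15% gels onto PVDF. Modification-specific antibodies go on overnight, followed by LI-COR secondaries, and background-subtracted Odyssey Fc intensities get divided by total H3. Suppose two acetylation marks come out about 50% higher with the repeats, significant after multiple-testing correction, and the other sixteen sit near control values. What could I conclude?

Your reading depends first on whether band intensity tracks the amount of histone. Histones are abundant, and antibody binding or membrane capacity can saturate even when the Odyssey detector is well within range. A saturated modification signal would generally compress a real difference, so it would not readily create your increases. A saturated H3 signal could hide heavier loading of the repeat samples, but you would need roughly 50% extra histone consistently across five cultures, and that should lift most of the marks together. Sixteen ratios near control values argue strongly against this. A short dilution series for H3 and the two hits would confirm the size of the effect, but I would not expect it to overturn the result.

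The other consideration is that proline-arginine repeats can slow yeast growth, and acetylation responds to metabolism and cell-cycle stage. Such changes could plausibly shift particular marks by this much, especially a replication-linked one such as H3K56ac. That would still be a real consequence of expressing the repeats, so it limits what you can say about mechanism without undermining the measurement. Growing the vector controls in galactose as well accounts for the carbon source itself.

You could conclude that eight hours of repeat expression is associated with a selective increase of about 50% in the bulk levels of those two acetylation marks, relative to total H3. Describe the other sixteen as showing no detectable change, with confidence intervals, since small or locus-specific shifts could be missed. The result would not establish that the repeats act directly on an acetyltransferase or deacetylase, or that the acetylation causes toxicity, but it would make those two marks sound candidates for follow-up.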